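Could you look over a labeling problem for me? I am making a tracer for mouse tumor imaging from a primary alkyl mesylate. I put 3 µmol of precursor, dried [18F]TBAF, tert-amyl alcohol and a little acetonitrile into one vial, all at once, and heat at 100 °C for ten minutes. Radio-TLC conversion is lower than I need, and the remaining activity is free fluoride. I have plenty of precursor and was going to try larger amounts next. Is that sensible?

Yes, go ahead. Adding everything at once is a concern in copper-mediated labeling of aryl boronates in alcohol-containing solvent. There, stirring the dried [18F]TBAF with the copper complex for five minutes at room temperature before adding boronate can roughly double conversion at low loading, so it is worth trying before more precursor. Your reaction is a direct displacement of a mesylate and contains no copper, so that concern does not apply.

1. Run 3, 6, 12 and 20 µmol of precursor in duplicate, mixing as you do now. Hold the base, drying procedure, volume and temperature constant.
2. Measure conversion by radio-TLC and choose the smallest amount that dependably gives what you need.
3. At that amount, try a few heating times and keep the time t, in minutes, with the highest conversion × 2^(−t/109.7).
4. Verify the product by co-injecting its reference on HPLC, and make sure purification copes with the extra precursor.

If more mesylate does not help, look next at residual water and the amount of base.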